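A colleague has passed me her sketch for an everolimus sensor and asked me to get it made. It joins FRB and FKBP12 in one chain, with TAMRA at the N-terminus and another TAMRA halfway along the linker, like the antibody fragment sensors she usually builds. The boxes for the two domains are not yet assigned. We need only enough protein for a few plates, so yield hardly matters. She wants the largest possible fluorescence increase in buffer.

What would the second dye buy us? It might darken the unbound sensor, but that helps only if everolimus undoes the darkening. In an antibody sensor, binding can separate the dyes. Here they may remain in contact in both states, and a linker dye can lower the response. So I am removing it, even though we could tolerate the poorer yield from two amber codons.

The empty boxes matter too. FRB belongs immediately after the remaining dye and its eight-residue spacer, because it offers four tryptophans for contact quenching against one in FKBP12. About fifteen flexible residues will join the domains. I will start with ATTO520 and keep TAMRA for comparison.

I am borrowing from limited experience with rapamycin, and the explanation is inferred, so I will check. At equal sensor concentrations, I will read fluorescence without drug (F0), at saturation (Fsat), and in 7 M guanidine hydrochloride with 100 mM DTT (Fden). The fraction released is (Fsat − F0)/(Fden − F0). If Fden/F0 is large but that fraction is small, more quenching is the wrong fix.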